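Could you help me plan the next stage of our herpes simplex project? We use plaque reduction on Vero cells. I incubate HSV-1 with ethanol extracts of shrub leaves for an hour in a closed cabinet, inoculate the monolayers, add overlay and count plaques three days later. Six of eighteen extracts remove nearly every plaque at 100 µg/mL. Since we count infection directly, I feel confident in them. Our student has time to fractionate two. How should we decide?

Your counts may be entirely right and still reflect one familiar compound. Pheophorbide A, formed from chlorophyll, is present in most extracts like yours and can act on enveloped viruses at tens of ng/mL despite dark incubation. A content of 0.1% would supply 100 ng/mL at your dose. Its presence alone shouldn't disqualify a shrub, so find out how many of the missing plaques it explains.

Begin by assaying all eighteen extracts by HPLC at 650 nm against an authentic standard. Meanwhile, put pure pigment through your exact plaque procedure, including the lighting during handling. Make three independent runs of up to twenty concentrations, sampling the steep part densely. Define protection as 1 − (treated plaques / vehicle plaques), and fit P(c) = c^h / (EC50^h + c^h), where h is the slope.

Next, titrate the extracts. This matters especially for you, because if pigment alone predicts an empty well, a second active has no plaques left to remove. Dilute until the prediction leaves room, and favour the lowest strongly protective dose in a dose-dependent series. Run virus-free viability alongside and exclude toxic doses.

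At each dose, set c = dose × pigment mass fraction and subtract P(c) from observed protection. Shortlist extracts with more than 80% protection and a significantly positive excess, counting uncertainty in both the plaques and the prediction. Ten percentage points is a provisional noise allowance, to be replaced using your control wells. Give your student the two largest excesses, with lower effective dose settling a tie.

Have the student partition both between ethyl acetate and water and redo the comparison, then redo it on column fractions, where pigment can accumulate. LC-MS features enriched in fractions with excess over adjacent inactive ones are the candidates to test pure.

This sets priorities without promising anything new, since tannins, related pigments and synergy also leave an excess. It hasn't held consistently across laboratories, so confirm from your plaque curve that the pigment matters at the amounts you find.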